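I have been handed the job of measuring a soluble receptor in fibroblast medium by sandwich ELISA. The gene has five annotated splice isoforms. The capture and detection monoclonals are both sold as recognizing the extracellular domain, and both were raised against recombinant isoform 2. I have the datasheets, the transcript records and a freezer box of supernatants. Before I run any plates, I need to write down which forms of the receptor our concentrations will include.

Neither "extracellular domain" nor "isoform 2" settles this. Differently numbered transcripts may encode identical proteins, and the immunogen may run into a spliced tail that only some isoforms share. I will get each immunogen's full sequence, translate all five transcripts, merge identical proteins and align the rest against it from end to end. Proteins containing the whole immunogen should bind, while partial matches remain possibilities until I express and test them separately. Since a sandwich needs both antibodies to bind, I will count only the isoforms that qualify for both.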